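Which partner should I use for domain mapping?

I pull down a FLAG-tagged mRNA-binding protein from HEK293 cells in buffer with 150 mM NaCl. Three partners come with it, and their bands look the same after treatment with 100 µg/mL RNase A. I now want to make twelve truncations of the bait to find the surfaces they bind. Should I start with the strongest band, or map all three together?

First repeat the digestion at 150, 450 and 600 mM NaCl, each with a no-RNase control. Compact messenger ribonucleoprotein particles can apparently shield their RNA at 150 mM, even from your dose, so your truncations might merely map the RNA-binding domain.

Divide partner/bait with RNase by partner/bait without it, favoring the highest salt at which the control keeps the partner. A clear drop indicates an RNA bridge. Loss from salt alone is uninformative. Map partners that stay near one, although direct contact remains unproven. How often shielding occurs is unknown, so test all three.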